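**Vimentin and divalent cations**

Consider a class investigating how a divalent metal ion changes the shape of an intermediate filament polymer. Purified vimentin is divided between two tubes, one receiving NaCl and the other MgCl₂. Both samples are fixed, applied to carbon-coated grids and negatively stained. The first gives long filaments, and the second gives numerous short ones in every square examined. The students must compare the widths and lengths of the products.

Negative-stain electron microscopy suits this comparison. Grids can misrepresent vimentin assembled with zinc, whose large bundles scarcely appear on them and are better formed on a slide and viewed unwashed by light microscopy. Here the cation is magnesium, which yields short filaments that are readily seen on grids.

Photograph randomly chosen fields from both samples at calibrated magnification. Measure widths across isolated filaments, trace lengths where both ends are visible, and record how many run out of the frame. Report the shorter magnesium filaments as the product of that assembly condition.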